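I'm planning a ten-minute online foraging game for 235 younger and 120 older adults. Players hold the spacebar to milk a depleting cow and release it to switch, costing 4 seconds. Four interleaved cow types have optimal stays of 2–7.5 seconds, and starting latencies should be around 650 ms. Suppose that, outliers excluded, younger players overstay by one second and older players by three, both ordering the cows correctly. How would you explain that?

I picture an older player holding the key, watching the milk slow, deciding to leave and lifting a finger. Could the extra time all fall between deciding and lifting? That lag is probably a few hundred milliseconds, and age adds roughly 100 to 200 more. It might account for part of the younger players' one second, but it would need to be about ten times larger to explain the two-second age gap.

Next she waits four seconds, earning nothing, and takes about 650 ms to restart. Slower restarting makes longer stays worthwhile, but only by tenths of a second. Could she have drifted off while waiting? Ten minutes is short, and her correct ordering shows that she is still responding to the cows.

I would therefore read this as a real difference in when people choose to leave. Both groups track cow quality, but both accept too low a yield before switching, older adults more so. Most likely, giving up a sure trickle for an empty wait feels costlier to them, or they underestimate what moving on would earn. These data won't separate those motives. Because earnings fall only gently beyond the optimal stay, little feedback pushes either group to correct the habit.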